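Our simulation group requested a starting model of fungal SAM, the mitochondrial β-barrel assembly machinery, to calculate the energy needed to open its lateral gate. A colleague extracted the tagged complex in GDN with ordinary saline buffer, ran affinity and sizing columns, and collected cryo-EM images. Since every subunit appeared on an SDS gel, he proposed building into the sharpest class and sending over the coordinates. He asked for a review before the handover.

The calculation depends on knowing what state those coordinates represent, and an SDS gel cannot reveal how many complexes share a particle. Extracted SAM can form inverted dimers whose open gates contact each other. Simulating half of such a pair could treat a purification artifact as the resting structure, however sharp the map.

He should first examine his class averages and run blue-native PAGE. If the sample is already monomeric, he can proceed. If pairs are common, sorting them out sacrifices much of the data, and a fresh preparation is preferable.

The essential change is to have 200 mM arginine present when detergent first meets the membranes, and to retain it in the affinity wash and eluent. He should work cold and verify pH 8.0. Gel filtration then needs only 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Adding arginine to his existing stock is not an established rescue.

Before imaging again, he should compare both concentrates on a native gel and recheck subunit content. Conversion will probably be partial, so the simulators should receive a model built only from single particles.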